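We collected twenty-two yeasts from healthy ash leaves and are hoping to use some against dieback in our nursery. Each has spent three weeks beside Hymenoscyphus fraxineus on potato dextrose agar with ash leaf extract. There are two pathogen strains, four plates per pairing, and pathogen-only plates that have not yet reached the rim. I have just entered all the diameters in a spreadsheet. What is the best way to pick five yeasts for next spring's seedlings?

Your spreadsheet needs a survival column first. The yeast giving the smallest colony may leave it unharmed, while an average inhibitor may lyse the mycelium after it expands.

This week, take one standard plug of pathogen from each dish, however unpromising, and from the controls. Keep the sampling position constant and away from the yeast, and set the plugs on new agar. Also start pairings with a non-antagonistic yeast, alongside new pathogen-only plates, to learn how much inhibition mere company causes.

In about a fortnight, measure growth beyond each plug and express it as a percentage of control regrowth. No growth across replicates suggests killing. Treat it as doubtful wherever yeast emerges, because ongoing suppression looks the same.

List this percentage beside inhibition for each strain separately, as a yeast lethal to one may barely harm the other. Give first places to yeasts that stop or greatly reduce recovery of either strain and inhibit the other beyond the non-antagonist. Save a place for your best reversible inhibitor, and verify that all five are identified and safe. There is no validated weighting of the two scores, so let the seedlings show which type protects ash.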